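Will your sample still be in place when you measure it? Macrophages on the walls of embryonic brain cavities have no surrounding tissue to secure them. They shift or fall off as sections are prepared and stained, so the surface appears more sparsely populated than it was.

Membrane bulges on antibiotic-treated bacteria can likewise be carried off their cells by gentle flow. Once free, they stop swelling and persist, which probably helps explain their longer lifetimes under perfusion. In each case, routine handling moves the object being measured.

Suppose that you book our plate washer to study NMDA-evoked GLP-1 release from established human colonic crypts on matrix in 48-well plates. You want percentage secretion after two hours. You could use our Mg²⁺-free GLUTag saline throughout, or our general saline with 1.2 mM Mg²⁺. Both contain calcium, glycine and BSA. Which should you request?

Here too, exposed material faces liquid exchange, which can overcome an attachment that seemed secure. Your crypts are as exposed as the macrophages, and our washer supplies the flow. Early losses weaken the signal. Losses during stimulation deplete the lysate, making release look greater than it is.

Request the general saline. Established crypts can detach rapidly without Mg²⁺, even in calcium-containing buffer that GLUTag cells tolerate. The evidence is unquantified, but integrins probably need the ion, so don't count on slower washing to help. Keep 1.2 mM for washes and stimulation, accepting that channel block may hide a response. To use less, first send spare wells through the complete programme at 0.6, 0.3 and 0.1 mM. Before-and-after images should show retention equal to that at 1.2 mM, with normal secretion controls.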